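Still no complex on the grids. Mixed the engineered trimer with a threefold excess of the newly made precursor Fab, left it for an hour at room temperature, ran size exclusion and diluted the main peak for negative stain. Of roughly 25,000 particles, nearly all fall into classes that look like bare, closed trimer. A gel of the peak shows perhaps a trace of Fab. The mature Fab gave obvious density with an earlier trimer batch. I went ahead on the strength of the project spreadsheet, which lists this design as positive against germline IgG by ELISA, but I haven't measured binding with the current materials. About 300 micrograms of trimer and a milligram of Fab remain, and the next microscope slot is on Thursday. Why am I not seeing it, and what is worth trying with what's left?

Most likely the precursor Fab binds weakly and falls off during size exclusion and dilution. An IgG ELISA benefits from avidity, so it can be positive when the Fab has micromolar affinity and dissociates in seconds. The trace on your gel fits that. The other possibilities are an inactive Fab preparation or a trimer batch with a poorly accessible epitope.

Before Thursday, spend about 30 micrograms of trimer on BLI or SPR. Capture it and test mature Fab, the original germline IgG if available, and precursor Fab from about 0.1 to 10 micromolar, with a blank reference. If mature Fab fails, suspect the trimer batch. If germline IgG binds but precursor Fab doesn't, the Fab is either very weak or faulty, so check its sequence and run a nonreducing gel. If only mature Fab binds, check which construct and glycoform the spreadsheet result came from.

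If binding is measurable, skip the column. Incubate 10 to 15 micrograms of trimer with Fab at 1 to 2 mg/mL, roughly 20 to 40 micromolar. Dilute to about 0.02 mg/mL trimer immediately before applying it, adsorb for around ten seconds and stain. Make a few dilutions, since free Fab raises the background.

In parallel, I'd crosslink about 50 micrograms of trimer with the same Fab concentration, which is the better bet if dissociation is fast. Try 7.5 mM glutaraldehyde for five minutes in PBS or HEPES, quench with 75 mM Tris, then run size exclusion. Include a mature Fab grid with the current trimer as your positive control. Stained grids keep, so make them all beforehand, and classify finely enough to catch trimers carrying just one Fab.

That leaves over half your trimer. If binding is undetectable at 10 micromolar, save it until you have verified Fab or move to a tighter pairing, such as a partly matured intermediate.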